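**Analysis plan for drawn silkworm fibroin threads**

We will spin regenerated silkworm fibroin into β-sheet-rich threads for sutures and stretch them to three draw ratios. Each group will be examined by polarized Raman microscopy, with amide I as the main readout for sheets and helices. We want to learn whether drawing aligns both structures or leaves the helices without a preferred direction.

Strong β-sheet anisotropy will be read as sheet alignment. An unpolarized helical amide I peak, however, will not be enough to call the helices random, since opposing contributions or certain tilts also produce zero. In native recluse spider ribbon silk, that peak shows no preference while other helix-associated bands are clearly polarized. Our threads may differ in helix composition and band overlap, so we will treat this as a risk and test for it.

**Collection.** For several threads per draw ratio, we will record 1150–1750 cm⁻¹ with laser polarization and analyzer both parallel to the thread, then both perpendicular.

**Fitting.** Each pair will share Gaussian–Lorentzian peak positions, widths and shapes. Amide I will have five components, including the helical one at 1658 cm⁻¹, and amide III will start with six. Heights will give P = (I∥ − I⊥)/(I∥ + I⊥).

**Main comparison.** We will tabulate P at 1658, 1266 and 1416 cm⁻¹ for every thread. The 1241 cm⁻¹ band cannot stand in for these because it also has a β-sheet assignment.

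**Checks.** We will run 15 refits, randomizing initial positions and widths within ±5 cm⁻¹, heights within 10% and Lorentzian content over 0–100%. Most coil bands should lie near zero, and most sheet bands should agree in magnitude. Because stable fits validate neither peak count nor assignments, we will also vary the number and widths of neighboring peaks. Polarization sensitive to those changes will count as inconclusive.

**Decisions.** Clear polarization at 1658 cm⁻¹ will be reported as preferred helix orientation. Near-zero values in all three bands will be reported as no detectable helix alignment. Polarization confined to the other two could reflect cancellation between aligned α- and 3₁-helices, or intensity from aligned sheets, turns or side chains. For that outcome, we will report orientation as unresolved and seek orientation-sensitive NMR or diffraction before claiming cancellation.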